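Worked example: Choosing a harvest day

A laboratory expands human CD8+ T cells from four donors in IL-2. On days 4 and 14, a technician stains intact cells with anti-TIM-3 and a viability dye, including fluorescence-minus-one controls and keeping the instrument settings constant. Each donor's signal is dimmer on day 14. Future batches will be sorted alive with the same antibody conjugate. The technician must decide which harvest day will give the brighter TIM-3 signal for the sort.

The usual approach is to compare background-corrected surface intensities, and its weakness is that antibody cannot reach protein inside an intact cell. This matters when the question concerns how much TIM-3 the cells contain. Late effectors grown in IL-2 can hold much of their TIM-3 internally, so the surface signal may decline even as the total climbs. A claim about overall expression therefore requires a parallel measurement on permeabilized cells or whole-cell lysates.

Here, however, the cells will be sorted alive with the same conjugate. The sorter will detect only the TIM-3 that this antibody can reach, which is exactly what the technician has measured. An internal pool cannot distort the comparison, and ordinary surface staining is sufficient.

Gate on live single cells and subtract the matched control median from each stained median. For each donor, divide the corrected day 14 value by the corrected day 4 value. If these ratios are consistently below one, choose day 4. Set the sorting gate with a fresh control, and record the measurement as surface TIM-3.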